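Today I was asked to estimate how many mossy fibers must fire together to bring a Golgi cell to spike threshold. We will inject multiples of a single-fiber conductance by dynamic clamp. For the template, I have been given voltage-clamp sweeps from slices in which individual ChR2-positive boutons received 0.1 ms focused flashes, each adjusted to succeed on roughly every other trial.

My count depends on that template. Threshold flashes can release only about one vesicle, late and erratically, giving perhaps 40% of the full current. I could therefore overcount fibers two- to threefold. I need new recordings that sweep energy upward for each bouton, and I will take the template where success size and failures first level off with tight timing. To keep to one fiber, I will use a small spot and confirm that moving it a diameter away silences the response. Reports are mixed, so I will check whether our threshold events really are smaller.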